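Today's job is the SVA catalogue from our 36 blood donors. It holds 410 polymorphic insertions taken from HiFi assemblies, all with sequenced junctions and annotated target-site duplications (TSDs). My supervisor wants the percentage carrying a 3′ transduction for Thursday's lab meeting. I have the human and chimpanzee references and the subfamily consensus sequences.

A quick percentage based on uniquely mapping segments of at least 30 bp would come out too low. It would miss real events down to about 9 bp, which often amount to the source element's TSD alone. It would also reject longer segments merely because their siblings are in the reference.

So my extraction gets no length floor and no repeat masking. Any non-SVA sequence between element and downstream TSD is a candidate, unless it is just poly(A) with the odd substitution.

For tiny candidates, I will compare the entire insertion with closely related SVAs and their flanking DNA. The leftover bases must continue past the source's tail into its TSD, which is distinct from the new insertion's TSD. Otherwise I mark them unresolved. Repeating the search on unrelated SVA flanks tells me the shortest believable match.

For candidates with several hits, I will eliminate those that end in poly(A) or lie with an SVA inside one TSD pair. The true origin usually exists in chimpanzee too.

Thursday's slide will show the percentage both including and excluding short events.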